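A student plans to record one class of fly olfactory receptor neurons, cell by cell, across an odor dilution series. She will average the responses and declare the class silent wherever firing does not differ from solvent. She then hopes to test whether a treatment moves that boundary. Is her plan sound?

**What is wrong with the usual averaging approach?** Even averaged recordings can miss weak responses, so a null gives only an upper bound.

**What could reveal them?** Calcium imaging of the converging terminals can, probably by pooling axons. The evidence is limited to ab4a neurons with E2-hexenal, so she should check whether her own glomerular signal exceeds solvent and grows with concentration.

**Can imaging alone test the treatment?** No, because terminal calcium does not always track firing. She should add imaging and interpret it beside spike dose-response curves.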